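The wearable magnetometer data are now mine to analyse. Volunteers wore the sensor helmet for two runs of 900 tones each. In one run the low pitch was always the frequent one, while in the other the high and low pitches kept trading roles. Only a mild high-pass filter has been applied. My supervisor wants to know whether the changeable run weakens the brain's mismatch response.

A quick pass could have me wrongly reporting a strong mismatch that ignores context. Requiring the traditional five identical predecessors leaves only 50-odd trials per cell, which is marginal in drifting data for a smaller effect with double the error.

Instead I will label changes after at least two identical tones as deviants, and third tones in a row as standards. Roughly twice the trials should mean nearly a third less error. This is borrowed from one EEG paradigm, so I will declare two as primary beforehand and compare its estimate and interval against five.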